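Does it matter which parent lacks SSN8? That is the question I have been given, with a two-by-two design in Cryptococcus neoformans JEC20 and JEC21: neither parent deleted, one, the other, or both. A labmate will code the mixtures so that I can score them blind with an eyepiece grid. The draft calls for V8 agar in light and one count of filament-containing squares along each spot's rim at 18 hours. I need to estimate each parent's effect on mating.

Blinding won't help if I count in the wrong place at the wrong time. Under these conditions, crosses missing the repressor Ssn8 filament about 8 hours before wild type, then show a weaker rim at 18 hours. A grid will record that reversal as faithfully as a camera, and my estimates would inherit the wrong sign. I need onset and sparse interiors as my main outcomes.

First I'll grow everything on YPD agar at 30°C for 2 days, take single colonies into sterile water, and make equal mixtures for the four combinations. I'll add reconstituted and overexpression crosses to connect the effect to SSN8. Each parent also needs a coded sample of its own. The mutant can filament by itself on filament agar, so I need to know its background on V8.

Next I'll spot a portion of every sample on V8 plates. The remainder gets diluted until cells lie well apart, loaded at one side of a slide bearing a thin V8 layer, and spread by tilting. All of it goes into the light at 26°C.

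At 8 hours I'll note which spots have begun, and I'll revisit them at 18 and 44. At 9, 18 and 44 hours I'll photograph slide interiors at 100–200× and count grid squares in fields of similar cell density. Slide edges go in another column, because they even out while interiors keep the mutant's lead. Only filaments above the single-parent background will count as mating.

Simply waiting longer wouldn't recover the timing. Crosses with one mutant parent filament profusely by 3 days, which tells me nothing about when they began.

Results aren't uniform across labs, so after decoding I'll check whether our rim counts agree with the other readings. I expect the mutant crosses to start sooner and lead in the interior despite poorer rims. With that pattern, I'll estimate each parent's effect from onset and interior counts and list rim counts separately as colony appearance.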